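How much does a knockdown really take away? Immunologists deplete Sec22b to cut one supply route used in antigen presentation. They can also lose a set of endosomes that supports the same process, possibly through misrouting, while the familiar markers look fine. A striking phenotype may thus be the sum of several losses. I thought of this when reading your plan.

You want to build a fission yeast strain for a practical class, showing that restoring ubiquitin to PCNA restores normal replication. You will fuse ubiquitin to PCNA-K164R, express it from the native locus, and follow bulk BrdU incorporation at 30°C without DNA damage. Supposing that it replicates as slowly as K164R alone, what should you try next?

Your substitution, like their knockdown, may take away more than advertised, and ubiquitin could replace only the advertised part. You might discard one sound fusion after another. Unlike theirs, your extra loss probably lies within the targeted protein. K164R behaves as a partly defective PCNA: deleting the ubiquitin ligase Rad18 scarcely slows bulk replication, and deleting Rad18 or the SUMO ligase Pli1 doesn't reproduce its drop in bound Polε.

So before trying new linkers, compare wild type, rad18Δ, K164R and the double mutant, since experience elsewhere is mixed. If only the strains carrying K164R are slow, abandon bulk speed as your test. Rebuild the fusion with lysine 164 intact, in rad18Δ, and ask whether it corrects that strain's quieter defects: less loaded PCNA late in S phase, more single-stranded gaps, and late regions that trail at equal overall progress.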